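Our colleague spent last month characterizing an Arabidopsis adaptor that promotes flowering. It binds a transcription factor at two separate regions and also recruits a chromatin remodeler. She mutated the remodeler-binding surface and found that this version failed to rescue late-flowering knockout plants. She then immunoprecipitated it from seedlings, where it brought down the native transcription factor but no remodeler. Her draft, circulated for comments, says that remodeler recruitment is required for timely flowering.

The draft goes further than the blot allows. Native transcription factor offers the adaptor two places to hold on, and one may suffice for recovery from extract. If the substitution also broke the other contact, the plants could flower late for that reason while the immunoprecipitation looked normal.

She should express three tagged forms of the factor in protoplasts: the complete protein and one lacking each binding region. Each should be tested with wild-type and mutant adaptor, with inputs shown. The adaptors must match those in the rescue lines, because results from an isolated domain may not carry over. Wild-type binding to each deletion will establish whether the remaining contact can be detected alone.

Should the mutant keep both contacts, her interpretation is much better supported. Should it lose one, she must report both binding defects and say that either or both could explain the failed rescue. Until then, the draft should state only that rescue depends on the mutated residue and leave the mechanism open.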